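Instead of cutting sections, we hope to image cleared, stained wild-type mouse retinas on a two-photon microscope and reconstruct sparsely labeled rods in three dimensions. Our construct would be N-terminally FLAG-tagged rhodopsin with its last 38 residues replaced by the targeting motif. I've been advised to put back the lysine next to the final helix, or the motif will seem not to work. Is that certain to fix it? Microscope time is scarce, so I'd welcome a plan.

You can expect it to work, but only partly. For this construct in wild-type mouse rods, the motif alone leaves the protein in the endoplasmic reticulum (ER), while lysine plus motif sends roughly a third to the outer segment. Treat that size as a planning figure. Your microscope changes how you count the protein and has no bearing on where the rod sends it, so you don't need a pilot to justify the lysine.

Why the residue matters is unsettled. It could help the helix sit properly in the membrane or help trafficking machinery engage the motif, and restoring it covers both.

Here is how I would proceed.

1. Put the native lysine directly before the motif. This matters more than any imaging setting, because a perfect reconstruction of your original construct would still make the motif look inactive.
2. Make three companions: the bare truncation, your motif-only version and a short native stub containing the lysine. Keep FLAG at the N terminus throughout.
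3. Process full-length, untargeted and ER-resident references with them, so that you can recognize partial delivery.
4. Acquire stacks spanning whole rods, from outer segment tip to synaptic terminal. Subtract background, correct for signal loss with depth, and divide the summed outer segment signal by the whole-cell sum.
5. Compare lysine plus motif with each companion. It should exceed all three, although most of its signal will remain elsewhere in the cell. That remainder is expected and does not mean the repair failed.
6. Repeat the key constructs and references in rhodopsin-knockout retinas to address whether the protein travels on its own. Expect lysine plus motif to stay mostly in the cell body there, and describe the rescue as occurring in rods that have endogenous rhodopsin.

Order the lysine-containing constructs now, and give your first microscope session to lysine plus motif, the stub and the full-length reference in wild-type retinas.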